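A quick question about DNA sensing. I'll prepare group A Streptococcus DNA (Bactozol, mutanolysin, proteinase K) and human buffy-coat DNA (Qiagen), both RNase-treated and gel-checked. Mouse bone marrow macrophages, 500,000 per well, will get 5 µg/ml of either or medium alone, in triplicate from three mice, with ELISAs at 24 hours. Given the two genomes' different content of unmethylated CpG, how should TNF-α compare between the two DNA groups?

The mutanolysin step catches my eye, because it releases cell wall fragments, and a gel won't reveal those or any lipopeptides left after proteinase K. Could they change your comparison? Streptococcus has no LPS, purification should remove most wall material, and soluble muropeptides are weak TNF-α inducers on their own. Residual lipopeptides are more potent, but they would add to the bacterial DNA response, so they could widen the expected gap without reversing it.

The DNA itself should be enough to produce that gap. Even though the streptococcal genome is AT-rich, it carries roughly ten times more unmethylated CpG per microgram than human DNA, where CpG is depleted and mostly methylated. Mouse macrophages express TLR9, and 5 µg/ml is a reasonable stimulating dose, while naked human DNA does very little.

So I'd expect clearly higher TNF-α with streptococcal DNA at 24 hours, with human DNA at or near the medium-only level. Average the triplicates and compare within each mouse, since the size of the response will vary more than its direction.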